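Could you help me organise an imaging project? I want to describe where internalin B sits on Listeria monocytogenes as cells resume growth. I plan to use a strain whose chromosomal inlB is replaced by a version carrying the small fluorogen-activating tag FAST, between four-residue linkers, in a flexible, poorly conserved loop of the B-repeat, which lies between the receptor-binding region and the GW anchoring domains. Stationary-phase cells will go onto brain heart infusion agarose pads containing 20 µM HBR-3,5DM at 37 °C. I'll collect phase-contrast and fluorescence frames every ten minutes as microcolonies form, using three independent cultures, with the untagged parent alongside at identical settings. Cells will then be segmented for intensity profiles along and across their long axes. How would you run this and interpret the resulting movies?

I would first consider whether the insertion could misplace InlB. That would require it to disturb export, destabilise the protein or interfere with the GW domains that hold it in the envelope. A 14 kDa tag on linkers in a flexible, poorly conserved B-repeat loop leaves both the signal peptide and those domains intact, so serious mislocalisation is unlikely. An InlB blot of surface extracts and supernatants beside the parent would confirm that the fusion is full length and normally retained.

HBR-3,5DM crosses membranes, so any folded fusion inside the cell will also fluoresce. Sec substrates are exported unfolded, which should limit that contribution, and your transverse profiles will help distinguish a peripheral signal from a filled cell. If they are ambiguous, a parallel pad with membrane-impermeant HBRAA-3E will pick out the exported pool.

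Native expression may also be modest against the fluorescence of brain heart infusion. Your untagged parent on the same fluorogen-containing medium measures that floor, so use it to choose the lowest exposure that clearly separates the strains.

I would go ahead as planned. Prewarm the pads with fluorogen already in them, seed sparsely, seal against drying and record the delay between mounting and the first frame. Excite near 500 to 520 nm and collect around 560 nm for several hours. Ten-minute frames give roughly four to six images per generation, and FAST has no chromophore maturation delay. Segment on phase contrast, subtract local background, track lineages and orient each cell by its old pole, measuring total fluorescence as well as profiles.

Read reproducible peripheral, polar or septal signal as the distribution of cell-associated InlB during regrowth. Use isolated or colony-edge cells for the cleanest profiles, remembering that septa and touching walls look brighter because two envelopes overlap. Rising total signal in a lineage indicates net accumulation, whereas dimming with a constant total indicates dilution by growth. Persistent old-pole signal can reflect slow wall turnover without targeted secretion.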